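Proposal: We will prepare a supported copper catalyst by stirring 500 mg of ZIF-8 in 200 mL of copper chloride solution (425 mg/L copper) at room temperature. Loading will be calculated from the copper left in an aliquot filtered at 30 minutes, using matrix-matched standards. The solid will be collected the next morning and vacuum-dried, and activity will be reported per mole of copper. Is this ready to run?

Review: Matrix effects on the assay would be the obvious objection, but your standards deal with them.

My concern is that the measurement ends hours before the exposure does, with a support that can alter in between. A solid that reorganises may shed part of what it has already bound. Your aliquot could therefore count copper that is back in the liquid by morning, overstating the loading and understating activity per mole.

ZIF-8 can take up copper quickly and then lose around 20–25% of its 30-minute load, probably as weakly bound metal escapes a collapsing framework. The early figure is thus no guaranteed minimum. Findings vary between laboratories, so please check before making the full batch. Follow a small run at 10, 20, 30, 60, 90 and 120 minutes, then 6 and 24 hours, looking for dissolved copper to rise again. Base the loading on the liquid at harvest, and confirm it by weighing the dried solid and digesting a portion for copper and zinc. Compare its diffraction pattern with the starting powder before calling the support ZIF-8.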